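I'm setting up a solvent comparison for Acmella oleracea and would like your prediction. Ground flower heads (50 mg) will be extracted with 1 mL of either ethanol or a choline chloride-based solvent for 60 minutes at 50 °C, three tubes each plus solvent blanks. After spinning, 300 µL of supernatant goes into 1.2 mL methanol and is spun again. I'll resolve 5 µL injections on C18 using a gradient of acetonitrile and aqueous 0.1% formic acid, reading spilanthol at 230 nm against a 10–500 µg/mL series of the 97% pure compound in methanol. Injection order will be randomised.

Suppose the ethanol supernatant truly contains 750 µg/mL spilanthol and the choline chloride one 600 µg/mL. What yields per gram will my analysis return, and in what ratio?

Our detector responds to anything absorbing at 230 nm when spilanthol elutes, so could other plant compounds distort the peak? Absorbances simply add, with no ionisation step to suppress, so an interferent must co-elute. Sugars, choline chloride and most phenolics come off much earlier. Related alkamides run closer, but spilanthol dominates in flower heads. Without it we would expect only small peaks there, whereas creating our whole difference would take an extra quarter of the smaller peak. A bias of roughly a few percent is more plausible.

Could the choline chloride solvent spoil recovery or peak shape? We dilute fivefold into methanol, where spilanthol stays dissolved, and inject just 5 µL, so samples should behave much like standards. We only need to pipette the viscous supernatant slowly.

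Our vials therefore contain 150 and 120 µg/mL, comfortably within the calibration range. Multiplying by five and by 1 mL, then dividing by 0.050 g, we get about 15 mg/g for ethanol and 12 mg/g for the choline chloride solvent, a ratio of 1.25 to 1. If we don't correct for the standard's 97% purity, both read about 3% high and the ratio is unchanged.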